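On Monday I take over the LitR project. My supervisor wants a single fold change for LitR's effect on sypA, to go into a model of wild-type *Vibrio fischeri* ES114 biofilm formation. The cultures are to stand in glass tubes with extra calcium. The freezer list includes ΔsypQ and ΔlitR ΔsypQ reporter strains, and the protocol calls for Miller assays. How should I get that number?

The usual approach would be to assay the two freezer strains and assume their shared sypQ deletion cancels, but for this promoter it doesn't. Under these conditions, loss of LitR about doubles the signal without sypQ and hardly raises it when the polysaccharide genes are intact. I would be feeding a wild-type model a number that intact strains don't show.

So my first task is to obtain wild type and ΔlitR with the identical reporter. I'll stand all four strains in the same rack, in the same calcium medium, and repeat from independent colonies. My samples must include surface films and clumps, since even the ΔsypQ cultures can have a film.

Next I'll divide the litR mutant's activity by its matching control's activity in each background. If the ratios were to agree closely with everything sampled, I could keep the easy pair for this assay. More likely they will differ, and my supervisor will get both numbers for the time being.

I can't simply declare the intact one correct. Perhaps the stickiest, most active cells never get sampled or broken open. Perhaps losing both genes really drives extra transcription. Neither idea has been tested, and two unequal ratios won't decide between them.

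What I'll try then is a complete harvest of each tube for all four strains, though I have no assurance yet that it will settle things. I'll scrape the glass, pool that material with film and broth, and check the emptied tube. Then I'll lyse mechanically, look under the microscope for surviving cells, and express activity per total protein, checking that the protein readings scale with dilution.

If the gap closes, whichever ratio moves, I'll treat the routine assay as the probable culprit and supply the whole-culture number. If it holds once recovery, lysis and normalisation check out, the model gets the intact number.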